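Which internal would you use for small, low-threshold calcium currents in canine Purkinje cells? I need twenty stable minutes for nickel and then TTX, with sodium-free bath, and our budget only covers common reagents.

I'd use an N-methyl-D-glucamine (NMDG) internal with plenty of EGTA and MgATP. NMDG is cheap, and a good starting recipe is 120 mM NMDG, 20 mM TEA-Cl, 10 mM EGTA, 10 mM HEPES and 5 mM MgATP, at pH 7.2 with HCl (it takes a lot) and about 10 mOsm below your bath. Avoid sodium, potassium and the usual cesium, including in ATP salts and titrants. All three can flow out through sodium channels, giving a TTX-sensitive current that shrinks or hides your inward one. How much cesium would hide in canine Purkinje cells is uncertain, but an outward TTX difference current is the warning sign.

1. Freeze single-day aliquots and keep the working tube on ice to preserve the ATP.
2. Use an NMDG or TEA bath with 5 mM calcium, and record at room temperature with 1.5 to 2.5 MΩ pipettes.
3. Allow five to ten minutes for dialysis, and hold at −100 mV so that drifting inactivation has less effect. Step to −50 and −30 mV alternately, every five to ten seconds, to favor the TTX-sensitive and T-type components respectively.
4. Record three minutes of stable baseline, then add 50 µM nickel. This blocks most Cav3.2 current but much less Cav3.1, so what remains may still include T-type.
5. Add 30 µM TTX with the nickel still present, since cardiac sodium channels need micromolar concentrations. Use citrate-free TTX or match the citrate throughout, because it binds nickel and can relieve the block.

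If the cells don't last, titrate the NMDG with aspartic acid instead of HCl, and correct for the changed junction potential. If seals are still the limit, substituting fluoride for most of the chloride usually helps, though it shifts sodium channel gating negative and precipitates with magnesium, so omit the MgATP. Perforated patch with amphotericin B at about 240 µg/mL is the better fallback when seals hold but the current runs down. Both CsF and perforated patch leave permeant cations inside, so they suit the T-type measurement best.

TTX will be your main expense, so deliver it through a small local outlet. Before using any, run two or three cells for the full twenty minutes without blockers to see how much drift could pass for block.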